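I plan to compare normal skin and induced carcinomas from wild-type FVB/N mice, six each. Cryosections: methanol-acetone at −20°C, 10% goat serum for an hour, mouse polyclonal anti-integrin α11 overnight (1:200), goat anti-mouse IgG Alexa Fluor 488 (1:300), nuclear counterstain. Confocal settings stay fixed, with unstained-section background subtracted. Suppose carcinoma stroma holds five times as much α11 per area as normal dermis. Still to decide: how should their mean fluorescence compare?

This is a mouse primary on mouse tissue, so the goat anti-mouse secondary will also bind the animals' own IgG. Wild-type FVB/N mice have normal antibody levels, with roughly milligrams per millilitre in plasma and a substantial amount in interstitial fluid. Methanol-acetone precipitates proteins in place, so much of that IgG will stay in the sections, in the very stroma I want to measure.

Nothing in the plan removes this signal. Goat serum reduces nonspecific sticking, but does not stop the secondary recognising its intended antigen. An unstained section never sees the secondary, so subtracting it only corrects for autofluorescence and detector offset.

Would it at least be equal in both groups? Probably not, because carcinomas have leaky vessels, poor drainage and inflammatory infiltrates, all of which favour IgG accumulation. It could easily rival or exceed the signal from an integrin. Even an equal background would distort the result. If normal dermis gives 1 unit of α11 signal and carcinoma gives 5, adding 3 units of IgG to each yields a ratio of 2. If the tumour instead has 20 units of IgG, the ratio is about 6. These numbers are only illustrative, but they show that the error can go either way.

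The carcinomas will very likely look brighter, but I cannot expect a fivefold difference or attribute the brightness to α11. They would probably look brighter even with no change in α11.

I will use a validated rabbit anti-α11 with a secondary cross-adsorbed against mouse IgG, or label the primary directly. If I must keep the present pair, I will first block with unconjugated anti-mouse Fab fragments. In either case, adjacent skin and tumour sections need matched no-primary or control IgG staining to confirm low background before I compare means.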